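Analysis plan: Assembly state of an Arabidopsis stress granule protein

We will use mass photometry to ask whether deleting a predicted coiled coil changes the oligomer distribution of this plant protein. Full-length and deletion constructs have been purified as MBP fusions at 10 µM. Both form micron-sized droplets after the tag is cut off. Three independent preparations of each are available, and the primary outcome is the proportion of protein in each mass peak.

Solubility will be established before masses are compared, since a supernatant depleted of condensed protein may misrepresent either construct. High salt and severalfold dilution will not be presumed sufficient. Certain condensates, such as those of yeast Pat1 and Edc3, persist below 1 µM and tolerate salt and glycerol, although arginine disperses them. Whether this extends to our protein is unknown.

Each construct will therefore receive 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at a fixed protein concentration, alongside salt and glycerol conditions. Additions will occur within one hour of condensation, because the required dose rises with age. Samples will be imaged, centrifuged and quantified by gel:

Soluble fraction = cleaved band in supernatant / cleaved band in an equal unspun volume.

We will adopt the lowest additive concentration that brings both constructs close to 1 and retain it during clarification. Samples will be diluted immediately before same-day acquisition, with blanks and calibrants matched for additive. Any oligomer difference will be checked at two residual concentrations and against tagged protein that never condensed.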